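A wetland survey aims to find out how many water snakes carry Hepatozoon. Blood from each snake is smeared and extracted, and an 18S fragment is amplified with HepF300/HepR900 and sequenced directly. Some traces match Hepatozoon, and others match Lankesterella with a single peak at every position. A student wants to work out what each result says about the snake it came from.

After n cycles, a template multiplies by roughly (1+e)^n, where e is its efficiency. An efficiency advantage therefore compounds, and direct sequencing mainly shows the winner. These primers favor eimeriorinids, so Lankesterella alone and Lankesterella with Hepatozoon can produce identical traces.

It follows that such a read leaves Hepatozoon unknown. Resolve it with hemogregarine-specific PCR, melt-curve qPCR or a smear showing gamonts, and require a negative molecular retest before scoring "not detected." The preference is known from few infections and its size is unmeasured, so check it by mixing known templates.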